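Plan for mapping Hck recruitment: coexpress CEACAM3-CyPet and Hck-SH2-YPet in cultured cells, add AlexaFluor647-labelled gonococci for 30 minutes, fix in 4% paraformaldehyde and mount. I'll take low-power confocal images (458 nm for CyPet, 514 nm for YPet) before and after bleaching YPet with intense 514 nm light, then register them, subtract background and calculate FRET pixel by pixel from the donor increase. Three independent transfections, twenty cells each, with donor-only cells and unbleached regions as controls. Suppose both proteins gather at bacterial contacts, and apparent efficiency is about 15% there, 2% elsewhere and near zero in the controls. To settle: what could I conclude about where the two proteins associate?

Your number comes from extra cyan light after bleaching, so I'd ask what else could supply it. Bleached YPet mostly goes dark, but a little might become cyan-emitting. That would appear wherever YPet concentrates, and neither donor-only cells nor unbleached regions would reveal it. However, 15% efficiency means an 18% rise in donor signal. With 458 nm excitation and comparable amounts of both tags, I'd expect conversion to supply much less, unless YPet greatly outnumbers CyPet. Bleaching a few YPet-only cells would put a number on it.

Donor energy could also reach YPet on a neighbouring complex, helped by crowding and the weak mutual affinity of these tags. That could raise the efficiency, but it still requires Hck-SH2 within nanometres of clustered receptor. Any unbleached acceptor or accidentally bleached donor would instead lower your estimate.

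You could conclude that CEACAM3 and the Hck SH2 domain come within roughly 10 nm of each other preferentially at bacterial contacts, with little detectable association elsewhere at 30 minutes. That supports local recruitment to the receptor. The 15% averages bound and unbound donors, so it gives neither a distance nor a bound fraction, and it doesn't by itself establish direct binding or the behaviour of full-length Hck.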